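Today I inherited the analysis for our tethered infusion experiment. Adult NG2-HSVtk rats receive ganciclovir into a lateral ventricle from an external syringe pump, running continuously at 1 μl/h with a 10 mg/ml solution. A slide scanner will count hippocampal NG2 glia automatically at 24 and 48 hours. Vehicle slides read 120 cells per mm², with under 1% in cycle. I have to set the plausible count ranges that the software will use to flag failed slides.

A hastily chosen range would reject successful ablations as failed stains. If I reasoned that few cells divide and settled on 70% loss, I would center the 48-hour range on 36 cells per mm², when a good slide may be almost empty.

The resting rate stops applying once killing starts. NG2 glia divide to fill vacancies, and division makes them vulnerable to ganciclovir. Under uninterrupted delivery, this seems to sweep through essentially the entire population in two days. An external pump supplying the same solution at the same rate should do what an implanted one does.

First, I need the dose. Concentration × flow × 24 gives 10 × 1 × 24 = 240 μg a day, enough to expect about 85% loss by 24 hours and over 99% by 48.

Next, I multiply control density by the fraction left. For 24 hours, 120 × 0.15 gives about 18 per mm², and I will allow a very wide range. For 48 hours, I expect around one per mm² or fewer, so zero must be acceptable. I will judge staining by vehicle sections in the same batch.

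Then I must define a cell. The software has to require both NG2 and Olig2, or it will count pericytes and debris. It should report each hemisphere, since depletion is stronger beside the infusion. It should also tally Olig2-positive, NG2-negative cells, because a rise would point to marker loss.

I will request BrdU during infusion to test recruitment, along with drug-treated wild types, pericyte coverage and barrier leakage measurements for specificity. Inflammation and heavy neuronal loss are expected, so damaged tissue should not trigger automatic rejection either.

Finally, the evidence is narrow and laboratories disagree. I will hand-count pilot slides from both times before locking the ranges, and I will not reuse them far from the ventricle.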